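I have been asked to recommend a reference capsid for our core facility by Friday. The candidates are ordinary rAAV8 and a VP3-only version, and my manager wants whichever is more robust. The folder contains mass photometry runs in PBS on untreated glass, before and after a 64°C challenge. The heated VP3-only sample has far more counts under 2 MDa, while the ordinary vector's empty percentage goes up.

My recommendation could end up rewarding stickiness. Heated ordinary capsids grip glass, while VP3-only capsids keep leaving it, apparently generating false small-particle counts that no blank contains. I will restore negative masses, compute unbinding/(binding + unbinding) in mirrored capsid windows, and see whether both low-mass spreads follow it. I won't penalize either candidate for fragments unless sedimentation velocity confirms them. Any genome-sized peak needs a nuclease digest. The extra empties might only reflect disappearing full capsids, so I will count each population against an internal standard before choosing.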